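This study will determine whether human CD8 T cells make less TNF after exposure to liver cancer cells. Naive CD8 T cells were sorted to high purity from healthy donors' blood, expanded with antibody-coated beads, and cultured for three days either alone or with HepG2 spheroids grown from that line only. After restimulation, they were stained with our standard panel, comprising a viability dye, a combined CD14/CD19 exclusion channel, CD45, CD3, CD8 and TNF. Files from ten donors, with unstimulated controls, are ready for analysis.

We will apply the standard gates, including the exclusion channel.

Excluding CD14 can bias results when CD8 T cells have been in contact with myeloid cells, as in liver digests, resected tumours or mixed cultures. Some T cells then acquire the protein, and in liver these are among the best cytokine producers. Their reported abundance differs between laboratories, so anyone using such material should measure it with CD14 on a separate detector.

Our cultures contain only purified blood T cells and an epithelial tumour line. The starting population carries essentially no CD14, and there are no myeloid cells to pass it on. The existing files are therefore suitable without restaining.

We will select lymphocytes by scatter, followed by singlets, live cells, and CD45-positive, exclusion-negative, CD3-positive, CD8-positive events. The CD45 gate will remove HepG2 cells. The outcome will be the TNF-positive percentage after subtraction of the matching unstimulated control. For each donor, we will calculate the difference between spheroid and control cultures, and we will report the mean paired difference with its 95% confidence interval.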